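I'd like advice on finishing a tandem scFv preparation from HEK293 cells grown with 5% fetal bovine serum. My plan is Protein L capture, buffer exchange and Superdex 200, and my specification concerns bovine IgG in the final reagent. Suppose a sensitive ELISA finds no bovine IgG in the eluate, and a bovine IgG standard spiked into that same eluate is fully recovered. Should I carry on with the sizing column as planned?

Protein G can clean up a tandem scFv because it holds bovine IgG while the product flows past. That matters with bovine plasma, where Protein L capture brings along IgG, albumin complexes and kappa chain despite the binding charts. In serum-supplemented culture, such carryover isn't established, so your own measurement decides. Your ELISA finds no IgG, and recovery of the spike shows that the eluate isn't masking it. With no measurable IgG to remove, you can omit Protein G. Go straight to Superdex 200 as you intended.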